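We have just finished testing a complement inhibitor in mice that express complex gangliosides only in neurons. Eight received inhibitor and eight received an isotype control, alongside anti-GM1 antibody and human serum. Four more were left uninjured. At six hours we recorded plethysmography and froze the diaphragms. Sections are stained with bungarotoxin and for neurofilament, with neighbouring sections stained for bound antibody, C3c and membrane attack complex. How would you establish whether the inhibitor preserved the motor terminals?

Make your main result the percentage of terminals with normal, continuous branching. Six hours after anti-GM1 and complement, neurofilament can be shattered while still sitting over the endplate. Measuring its brightness or presence would flatter your isotype group and could erase the whole treatment effect.

1. Look at pilot injured and uninjured sections to establish whether your injury fragments the neurofilament or clears it. Signal measurement is adequate if it is cleared. The evidence for fragmentation is narrow, so repeat this look after any change of antibody, strain, dose or timing.
2. Assemble a reference panel and settle the definitions before comparing treatments. Let the uninjured sections set the amount of unevenness you accept as healthy.
3. Have a colleague code the slides, then select 100 or more endplates per mouse while viewing only bungarotoxin. This stops the nerve's appearance from influencing your sample.
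4. Grade each terminal by eye. Normal means continuous, well-defined branches. Fragmented means disconnected segments or puncta, regardless of brightness or area. Absent means no stain above background.
5. Trace uncertain branches through the z-stack. Flattened images can hide true gaps, while a branch leaving the section can mimic one.
6. Work out 100 × normal / (normal + fragmented + absent) for every mouse. Above all, never merge fragmented terminals with normal ones. Your comparison has eight values per group.
7. Present all three categories, with intensity and coverage as secondary measures.

Then verify that the four uninjured mice are overwhelmingly normal and that another blinded scorer reaches similar values. Antibody deposition should be comparable in the two injured groups, so that weaker binding cannot explain protection. Compare your scores with C3c, membrane attack complex and tidal volume. If a mouse has complement deposits and poor breathing but plenty of neurofilament, look closely at its branches before calling them intact.

Describe any fragmentation as cytoskeletal injury, since this time point cannot show permanent denervation.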